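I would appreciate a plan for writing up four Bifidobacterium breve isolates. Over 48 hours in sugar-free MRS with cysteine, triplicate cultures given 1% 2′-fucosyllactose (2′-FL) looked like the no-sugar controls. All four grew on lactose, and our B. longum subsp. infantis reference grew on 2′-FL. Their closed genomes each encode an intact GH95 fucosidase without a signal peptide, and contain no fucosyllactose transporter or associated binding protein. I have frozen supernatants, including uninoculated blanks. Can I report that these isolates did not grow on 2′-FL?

Your isolates keep their fucosidase inside the cell and have no transporter to bring 2′-FL to it. Failure to grow alone is therefore expected, and is familiar in B. breve.

A GH95 gene in an apparent non-user raises concern about the medium mainly when the enzyme is predicted to be secreted or the transporter is also present. Clostridium perfringens, whose enzyme is predicted to be secreted, can look negative in Reinforced Clostridial Medium yet consume 2′-FL in yeast-Casitone medium. Your strains meet neither condition, and closed genomes leave no assembly gaps in which a transporter could hide. You can finish the ordinary analysis without trying more media.

1. Subtract the uninoculated blank from each curve and calculate its area over 48 hours. For each isolate, take the mean area with 2′-FL minus the mean area without sugar, and judge that difference against the variation among triplicates.

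2. Do the same for lactose and for the reference strain. These controls show that your inocula were viable and that this batch of 2′-FL supports a suitably equipped organism.

3. Run the saved supernatants on thin-layer chromatography beside the blank and standards of 2′-FL, lactose and fucose. Expect the 2′-FL spot to persist with your isolates and fade with the reference. If an isolate unexpectedly depletes it, compare its acetate and lactate with the no-sugar control before scoring it.

4. Report each isolate separately, giving the medium, concentration and duration. If the checks agree, write: "No growth on or consumption of 1% 2′-FL was detected in modified MRS over 48 hours, consistent with an intracellular GH95 enzyme and no fucosyllactose transporter."

Keep the claim to pure culture. In a community, these isolates could still grow on lactose that a neighbour releases from 2′-FL.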